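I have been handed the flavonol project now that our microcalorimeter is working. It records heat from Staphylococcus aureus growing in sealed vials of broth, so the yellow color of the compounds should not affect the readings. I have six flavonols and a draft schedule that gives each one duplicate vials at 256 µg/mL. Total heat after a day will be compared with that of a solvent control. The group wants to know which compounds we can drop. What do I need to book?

I should book enough vials to test each flavonol in twofold steps across 8–512 µg/mL, at constant solvent, and inspect every trace. Some flavonols inhibit only within a narrow window, with growth returning at two to four times the minimum inhibitory concentration (MIC). Changing the detector won't prevent that, so normal heat at 256 would justify neither dropping a compound nor writing "MIC > 256." Others need high doses or kill without regrowth, so the top vials stay. Labs disagree even about the same compound, so I'll repeat any window with our strain.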